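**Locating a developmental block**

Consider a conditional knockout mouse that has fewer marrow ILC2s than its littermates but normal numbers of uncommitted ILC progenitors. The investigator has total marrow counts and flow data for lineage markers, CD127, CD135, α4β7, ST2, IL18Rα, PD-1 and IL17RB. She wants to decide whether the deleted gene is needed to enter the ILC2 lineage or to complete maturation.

The decision depends on counting late committed precursors, defined as Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺ regardless of α4β7. Because α4β7 diminishes with the onset of IL17RB, a conventional α4β7⁺ gate can conceal their accumulation and make a late block look early. Requiring low IL18Rα also conceals them, since its loss follows both commitment and ST2 expression. For each mouse, multiply their fraction of live cells by the live marrow count. An excess over littermates suggests stalled maturation. The stage order remains provisional, so test that interpretation by culturing sorted cells.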